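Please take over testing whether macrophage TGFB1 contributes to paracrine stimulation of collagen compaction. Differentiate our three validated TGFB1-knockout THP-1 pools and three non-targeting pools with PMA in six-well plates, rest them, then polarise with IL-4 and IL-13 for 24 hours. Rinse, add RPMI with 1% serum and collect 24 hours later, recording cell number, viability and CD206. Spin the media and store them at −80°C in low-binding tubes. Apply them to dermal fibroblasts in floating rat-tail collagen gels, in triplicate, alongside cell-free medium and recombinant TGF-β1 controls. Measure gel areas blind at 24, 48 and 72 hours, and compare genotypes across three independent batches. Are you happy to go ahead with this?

The deciding comparison is between media from knockout and non-targeting macrophages, so the main concern is whether anything unrelated to TGFB1 loss could separate them.

Serum supplies latent TGF-β1, at a rough estimate of 0.1 to 0.2 ng/mL in 1% serum. Both genotypes receive the same amount, and cell-free medium shows its baseline effect. Macrophages could activate some of it, which might narrow the genotype difference, but the low serum concentration limits this. Residual PMA, IL-4 or IL-13 could also affect fibroblasts and would be absent from the cell-free control. However, all pools undergo the same rest, polarisation and rinse, so carryover is unlikely to create a genotype effect.

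Knockout could alter macrophage survival or polarisation by removing autocrine signalling. Cell number, viability and CD206 would reveal large shifts. Subtler changes in other secreted factors remain possible, but these would still be consequences of TGFB1 loss. They would undermine a claim that TGF-β1 itself is the molecule acting on the fibroblasts, whereas the stated question is whether the gene contributes to paracrine stimulation. Three validated pools per genotype also make clonal peculiarities an unlikely explanation.

Most secreted TGF-β1 is latent, so the active recombinant control demonstrates fibroblast responsiveness without calibrating the conditioned media. Freezing may activate some latent protein, but acid activation would depart much further from what the macrophages released. Floating gels can also compact enough to hide differences, although low serum, three time points and the two controls should make such a ceiling apparent.

None of these risks appears strong enough to justify a change, and the work can go ahead as planned with reasonable confidence. Weaker compaction with knockout media, given comparable macrophage numbers and viability, would support a direct or indirect contribution from macrophage TGFB1 under these conditions.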